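A microscopist who sees faint nerves in a stained schistosome larva naturally assumes that the antibody needs better access. Yet the protease that provides access can itself abolish nerve labeling within minutes, probably by digesting the binding sites, while cilia remain brilliant. More generally, even a brief preparation can erase sensitive features and leave resistant ones to reassure the observer.

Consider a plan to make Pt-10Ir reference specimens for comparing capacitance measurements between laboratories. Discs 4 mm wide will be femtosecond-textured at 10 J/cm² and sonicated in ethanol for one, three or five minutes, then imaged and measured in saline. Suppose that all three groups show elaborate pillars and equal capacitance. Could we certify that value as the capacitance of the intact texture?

Every group has already received the treatment. When the weakest components disappear early, longer exposure changes little, and samples agree because they have suffered the same loss. Sonication corresponds to the protease, the pillar bodies to the cilia, and their finer structures to the nerve signal, although the damage here is mechanical. The supposed result would show only that the extra minutes made no measurable difference. The certified value would probably be too low.

At this fluence, the first minute can already remove microstructures as large as 5–10 µm, reducing capacitance and charge storage. An untreated sample is a useful guide for the microscopist, but an uncleaned electrode reads high because of unstable nanoparticles. Prepare the specimens with a CO₂-snow jet, which stabilizes them about as well and generally preserves more capacitance. Compare identical locations before and after spraying at 1,000×, 5,000× and 20,000×, and test stability over 45 voltammetry cycles. Report the value as that of a snow-cleaned surface, since even this method removes pieces up to 2–4 µm.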